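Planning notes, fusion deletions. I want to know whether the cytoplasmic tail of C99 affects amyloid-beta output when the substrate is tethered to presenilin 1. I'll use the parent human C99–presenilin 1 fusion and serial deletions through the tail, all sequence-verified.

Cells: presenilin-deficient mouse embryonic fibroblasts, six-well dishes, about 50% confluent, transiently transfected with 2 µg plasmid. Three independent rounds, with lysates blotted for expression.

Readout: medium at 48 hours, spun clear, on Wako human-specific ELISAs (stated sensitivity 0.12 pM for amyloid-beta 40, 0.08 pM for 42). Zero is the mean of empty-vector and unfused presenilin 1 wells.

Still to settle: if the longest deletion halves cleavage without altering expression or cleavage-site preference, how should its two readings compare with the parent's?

I'm deleting cytoplasmic sequence, so the released peptides and their antibody epitopes stay the same. With expression and site preference unchanged, halving cleavage should halve the supply of each peptide, and accumulation in the medium should follow roughly in proportion.

Could the readings be so close to background that I'd miss the drop? In about 2 mL of medium, 0.1 pM is roughly 100 million molecules. With perhaps 100,000 transfected cells, that requires only about a thousand peptides per cell over 48 hours. An overexpressed substrate tethered to its enzyme should comfortably exceed this, even if each fusion yields only one peptide. Amyloid-beta 42 has less margin, being perhaps a tenth as abundant, but the parent would have to fall to a few tenths of a picomolar before halving became hard to resolve. That seems unlikely, and the parent wells will show it directly. Mouse amyloid-beta contributes little to human-specific assays, and my control wells account for the remaining background.

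I expect the longest deletion to give about 50% of the parent's background-subtracted reading for both amyloid-beta 40 and 42, with the 42/40 ratio unchanged.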